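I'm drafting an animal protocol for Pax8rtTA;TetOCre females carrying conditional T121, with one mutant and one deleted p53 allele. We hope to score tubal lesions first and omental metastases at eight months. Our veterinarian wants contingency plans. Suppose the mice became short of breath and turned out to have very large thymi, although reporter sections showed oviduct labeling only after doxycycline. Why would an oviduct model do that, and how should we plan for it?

You should expect it. With this driver and T121, the thymus overgrows enough to impair breathing, with or without mutant p53. Nearly all animals die within roughly two months, too soon for widespread metastasis.

The driver recombines in thymic epithelium without doxycycline, and a well-controlled oviduct gives no warning of this. That leak probably produces the overgrowth by turning on T121, which inhibits the RB family, although recombination during dosing may contribute. Whether it comes from TetOCre itself or residual Pax8rtTA activity is unresolved, so don't count on swapping one transgene.

I would write these steps into the protocol.

1. Section both thymus and oviduct from dosed reporter mice and from reporters that have never received doxycycline. Use an epithelial co-stain, with Cre-negative reporter littermates for background. This locates recombination without telling you its source or effects. Include other organs where your alleles could be harmful.

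2. If the dosed oviduct has no label, troubleshoot and repeat. If only the dosed oviduct is labeled, continue, but inspect the first mutants' thymi, since T121 and the reporter need not recombine equally.

3. If thymic epithelium is labeled, run a small pilot of the real genotype with and without doxycycline. Follow breathing to the planned or humane endpoint, then weigh the thymus. Compare both groups with Cre-negative littermates, because undosed mutants cannot be presumed healthy.

4. For early disease, give six-week-old females 2 mg/ml doxycycline in their drinking water for two weeks and collect one month after withdrawal, watching their breathing throughout. In your genotype, this captures tubal lesions and spread to the ovary.

5. For wider spread, recombine oviduct organoids in culture and transplant them into the ovarian fat pad. These grafts can disseminate through the peritoneum in nude mice, which lack normal T cell immunity.

Replace the eight-month transgenic cohort with the early collection and a graft arm.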